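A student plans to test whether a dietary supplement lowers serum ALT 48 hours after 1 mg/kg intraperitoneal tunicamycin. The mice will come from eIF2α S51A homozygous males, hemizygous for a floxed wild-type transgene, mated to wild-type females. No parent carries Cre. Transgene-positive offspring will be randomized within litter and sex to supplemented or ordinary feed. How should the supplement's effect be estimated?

Start with what each mouse inherits. The father contributes S51A and the mother contributes an endogenous wild-type allele, so every enrolled animal is a heterozygous transgene carrier.

The lethal failure of rescue at this dose occurs in S51A homozygotes, whose only wild-type eIF2α comes from the transgene. They look healthy at rest but die within three days of injection. Here only the fathers have that genotype, and they are not being challenged. Most heterozygous carriers survive, so the ordinary randomized comparison applies.

Write each measurement as

log ALT = b + τx + e,

where b is the challenged baseline for that litter and sex, x is 1 for supplemented feed and 0 otherwise, and e is individual variation. Subtracting the control mean from the supplemented mean within a block cancels b. Randomization makes the expected difference in e zero, leaving τ.

Keep the planned groups and the 48-hour collection, with routine humane endpoints. Fit this model using natural logarithms, and report exp(τ), the ratio of geometric mean ALT, with its confidence interval.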